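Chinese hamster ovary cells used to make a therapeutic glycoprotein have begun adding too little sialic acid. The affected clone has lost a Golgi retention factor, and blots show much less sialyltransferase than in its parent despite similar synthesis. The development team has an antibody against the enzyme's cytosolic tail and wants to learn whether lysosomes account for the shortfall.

Let J be the rate of arrival in lysosomes and k the digestion rate constant. In a simple model, intact lysosomal enzyme L follows dL/dt = J − kL, which settles at L = J/k.

Fast digestion can thus keep L tiny despite heavy traffic. Revealing that traffic requires lowering k while preserving J. Prolonged bafilomycin A1 can lower both, leaving rescued enzyme in the Golgi. This exit block is inferred from images and differs among cell lines, but it makes location after treatment unreliable.

The model therefore calls for inhibiting the proteases directly. Split parent and clone into untreated cultures and cultures receiving E64d, leupeptin and pepstatin A for 24 hours. Omit bafilomycin, isolate lysosomes, and check for Golgi and endoplasmic reticulum contamination.

Because luminal digestion can leave tail-bearing stubs, blot for small fragments as well as intact enzyme, using long exposures. Divide each signal by a lysosomal membrane marker. Excess enzyme with fragments in the clone, or an excess emerging with inhibitors, supports increased delivery. Since k may remain substantial, an empty lane cannot establish that J is zero.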